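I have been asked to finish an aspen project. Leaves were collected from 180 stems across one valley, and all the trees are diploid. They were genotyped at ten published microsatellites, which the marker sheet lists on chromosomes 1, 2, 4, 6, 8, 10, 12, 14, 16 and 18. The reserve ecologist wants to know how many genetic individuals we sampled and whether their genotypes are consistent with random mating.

The standardized index of association, r̄d, suits the mating question, provided that the markers are separate loci. It misleads when a panel contains nested, overlapping or neighboring markers, as can happen when primers are designed without a genome. Such markers are inherited as a unit and can mimic clonality, so all but one per group must go before clone correction.

Here the sheet puts every marker on a different chromosome. None can overlap, and they assort independently. Dropping any would only lose information, so I will use all ten in the ordinary analysis.

1. I will import the table into poppr as diploid data and inspect missing calls and doubtful allele sizes, since either can make one clone look like two.
2. I will define multilocus genotypes and draw the accumulation curve with `genotype_curve`. If it levels off before the full panel is reached, the genotype count is a reasonable estimate of the individuals sampled.
3. I will use `clonecorrect` to retain one stem per genotype. Aspen suckers from its roots, and a large clone should not count as many separate products of mating.
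4. I will run `ia` with 999 permutations on both the complete and the corrected tables. It calculates r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), where the sums cover all locus pairs and the variances and covariances describe distances between samples at each locus.
5. I will report both values with their p-values and base the mating conclusion on the corrected one.

Association that disappears after correction would fit suckering among individuals that originally arose through random mating, although a small number of genotypes would give the test little power. If association persists, I will look for mixed lineages or recent admixture and test within lineages where there are enough trees. Physical linkage between these markers would not be an explanation.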